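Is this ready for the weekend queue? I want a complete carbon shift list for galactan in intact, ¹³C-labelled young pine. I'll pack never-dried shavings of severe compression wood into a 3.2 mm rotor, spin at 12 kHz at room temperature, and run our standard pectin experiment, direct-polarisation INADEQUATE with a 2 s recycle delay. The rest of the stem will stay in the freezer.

Best answer: Look at what that short delay selects. It favours carbons that relax quickly, which generally means those in moving chains. Any such filter finds a polymer only where its environment lets it move, whatever its chemical identity.

Your pectin samples presumably give galactan plenty of freedom. Compression wood is naturally low in water, even fresh, and its galactan is constrained and disordered. You would come back on Monday to broad backbone C3 and C4 signals, partly resolved terminal C4 and C5, and little else that you could separate from cellulose.

So change the queue. Run cross-polarisation proton-driven spin diffusion (CP-PDSD), with 1 ms ramped contact and 30 ms mixing, to read each residue outward from its distinctive C4. Pack a second rotor with wood from the opposite side of the stem, which has little galactan, and record and process it identically. Take slices at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose. At each, calculate compression minus k times opposite, starting with the k that matches cellulose at 89 ppm. Build your list from the peaks that stay put as you adjust k.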